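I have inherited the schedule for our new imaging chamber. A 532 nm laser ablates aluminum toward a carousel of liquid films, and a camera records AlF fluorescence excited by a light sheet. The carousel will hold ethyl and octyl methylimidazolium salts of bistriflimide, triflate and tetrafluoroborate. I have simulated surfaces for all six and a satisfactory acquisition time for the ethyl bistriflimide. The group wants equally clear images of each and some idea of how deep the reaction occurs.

My first impulse is to scale frame counts by simulated fluorine exposure, but that would leave triflate badly undersampled. The anion can shift AlF production more than tenfold even when its CF₃ groups are about as accessible. Using a camera changes none of that chemistry.

I therefore need a measured signal ratio, r, for each anion against bistriflimide with the same cation. I will pencil in 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate, whose low exposure would have made me too pessimistic. Any other anion gets a pilot, with room to fall more than tenfold below its exposure estimate.

Frame counts scale as 1/r when signal shot noise dominates and 1/r² when background does. At r = 0.07, that means about 14 or 200 times as many frames. Blank images should tell me which I face.

I will start triflate near 42 J/cm², because around 11 it may be unquantifiable. The carousel will return to the reference between samples without any change in fluence. I will integrate over ablation–probe delay, ending before AlF rebounds from the walls. If something is unexpectedly dim, I will repeat it with another supplier's liquid, checked by proton and fluorine NMR.

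For depth, I need yield ratios at two fluences and two yardsticks. One is bulk fluorine number density. The other is fluorine's share of solvent-accessible area, counting only atoms first hit by a 0.18 nm radius probe dropped along the beam. I expect bistriflimide and tetrafluoroborate nearer the bulk value, since fast projectiles probably get through octyl chains. Movement toward the surface value at lower fluence would suggest shallower sampling. A yield far beneath both would point to chemistry.

My starting numbers cover just three anions and two cations on one instrument, with the reactive species unknown. I will recheck them on day one and will not apply them to fluorinated cations or other projectiles.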